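**Study guide: interpreting a spared function**

Damaging something is different from removing it, and a process that survives the damage may be living on the remainder.

Consider a mouse gene trap, an insertion intended to interrupt a gene. Trapping Sema6a stunts one class of retinal neuron and leaves another looking normal, whereas deleting the gene affects both. The trap probably permits some functional message, so a shared requirement appears selective.

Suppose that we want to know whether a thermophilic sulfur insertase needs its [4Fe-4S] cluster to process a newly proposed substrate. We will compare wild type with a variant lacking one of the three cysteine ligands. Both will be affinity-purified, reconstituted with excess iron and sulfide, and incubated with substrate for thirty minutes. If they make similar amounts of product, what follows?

This plan infers that something is dispensable without showing that it is gone. Leftover function can then pass for independence.

| Role | Mouse | Enzyme |
|---|---|---|
| Partial disruption | Gene trap | One ligand replaced |
| Probable escape | Splicing around the insertion | Refilling during reconstitution |
| Tempting error | These cells need no Sema6a | This reaction needs no cluster |
| Stronger test | Verified deletion | Verified triple substitution |

The last match is imperfect, because the triple variant is still present as a protein and could fail by misfolding.

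**Conclusion.** Similar yields would not establish cluster independence. Reconstituted single variants can have nearly full absorbance and about two-thirds of the usual activity, and an endpoint assay may narrow that gap further.

**Action.** Record A410/A280 immediately after purification, with equal air exposure, and repeat after reconstitution and desalting. Add the doubles and triple, checking their folding and their iron and sulfide content. Titrate enzyme and time with the new substrate. If it requires the cluster, activity should fall progressively to nearly nothing in the triple.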